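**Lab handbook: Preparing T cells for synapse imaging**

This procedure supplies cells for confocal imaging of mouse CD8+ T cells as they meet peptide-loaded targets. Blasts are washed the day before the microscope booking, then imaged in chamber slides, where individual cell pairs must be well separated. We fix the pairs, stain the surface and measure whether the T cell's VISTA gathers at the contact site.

1. **Hold washed blasts overnight at no less than 3 × 10⁶ live cells/mL.** Seeding straight into slides at imaging density is convenient, but sparse cells lose surface VISTA within 24 hours, which could be misread as a response to antigen. Dense cells keep it for three days or longer.
2. Put 6 × 10⁵ cells in 200 µL per well of a 96-well plate. A broad dish spreads cells out, and contact may matter.
3. Inspect viability and medium color, replacing medium volume for volume, because crowded blasts exhaust it quickly.
4. Dilute each sample just before loading and fix after a short, identical interval. VISTA can decline within hours, so one diluted tube used all afternoon could bias later slides.
5. Stain target-free T cells at loading and fixation, with knockout or isotype controls. An empty synapse is uninterpretable if the protein had already gone.
6. On first use, test holding densities from 0.5 to 5 × 10⁶/mL for signal and survival. The threshold derives from one laboratory and is unestablished for CD4+ or human cells.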